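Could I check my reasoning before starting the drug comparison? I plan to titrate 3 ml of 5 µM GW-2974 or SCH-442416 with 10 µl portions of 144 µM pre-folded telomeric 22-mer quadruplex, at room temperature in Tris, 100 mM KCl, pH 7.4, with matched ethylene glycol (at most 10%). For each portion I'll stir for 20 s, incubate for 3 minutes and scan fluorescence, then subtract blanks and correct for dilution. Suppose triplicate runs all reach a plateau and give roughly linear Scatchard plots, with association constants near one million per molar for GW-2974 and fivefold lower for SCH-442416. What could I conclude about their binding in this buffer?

One thing to weigh is whether three minutes allows equilibration. Your quadruplex is already folded, and small ligands usually stack or bind grooves within seconds. Even a slow association rate of roughly 10,000 per molar per second would give a relaxation time of tens of seconds at these concentrations. Substantial lag would need an unusually slow rearrangement, which nothing here suggests.

DNA could also absorb excitation light, which blank subtraction wouldn't correct. That matters below roughly 310 nm, where you should apply an absorbance correction, but is small at longer wavelengths. Screening alone would also keep lowering the signal, so a true plateau above zero argues against it dominating.

You could conclude that both compounds bind this quadruplex, with apparent dissociation constants near 1 µM for GW-2974 and 5 µM for SCH-442416. GW-2974 binds about fivefold more tightly, a difference of roughly 1 kcal/mol, provided your Scatchard calculation uses free rather than total ligand. The linear plots are consistent with one class of roughly equivalent sites. These values apply to your potassium and ethylene glycol buffer, and don't establish the binding location or selectivity over duplex DNA.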